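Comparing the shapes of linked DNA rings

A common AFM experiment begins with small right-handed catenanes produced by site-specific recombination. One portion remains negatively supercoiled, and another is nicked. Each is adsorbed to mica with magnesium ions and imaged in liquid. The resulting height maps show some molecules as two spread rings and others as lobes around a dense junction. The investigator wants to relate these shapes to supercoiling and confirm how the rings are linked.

Assigning the dense shapes to supercoiled DNA can invert the result. Nicked catenanes may be the more clustered population, because both the surface and the link affect shape.

First, measure what deposition removes. A closed ring obeys ΔLk = ΔTw + Wr, so adsorption can trade writhe for twist without relaxing it. Image nicked and supercoiled unlinked plasmids in the working buffer. Expect Mg²⁺ to eliminate most plectonemic crossings. Ni²⁺ preserves more, but Mg²⁺ makes tracing easier.

Second, account for the link. Right-handed catenation induces positive writhe in the larger ring. When nicked, that ring readily forms a positive loop encircled by its partner, crowding the crossings. Negative supercoiling opposes this loop. If the controls retain few plectonemes, predict more clustering after nicking, and do not take an open shape as evidence of relaxation.

Third, score every molecule before rejecting any as untraceable. Count crossing regions and the branches leaving each, since several crossings can merge. Use open, taut, bow-tie, clustered and unclassified categories.

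Fourth, determine topology where crossings are separate. Scan at 0.5–1 nm per pixel and require contour lengths within about 7% of expectation. Take height profiles along both duplexes at each crossing. The one with the greater full width at half maximum lies on top. Compute reliability as 1 − (smaller width / larger width), and doubt values below about 0.26, recalibrating with hand-labeled crossings. With accuracy p per crossing, all n calls are right with probability about pⁿ, so roughly 80% accuracy gets fewer than half of four-crossing molecules entirely right. Check whether reversing the weakest call alters the topology.

Evidence for the reversal is limited to four-node catenanes of about 1.3 and 0.4 kb with Mg²⁺, and the mechanism lacks independent confirmation. Test known nicked and supercoiled samples before extending it to left-handed links, much larger rings or stickier surfaces. Unlinked plasmids remain most open when nicked.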